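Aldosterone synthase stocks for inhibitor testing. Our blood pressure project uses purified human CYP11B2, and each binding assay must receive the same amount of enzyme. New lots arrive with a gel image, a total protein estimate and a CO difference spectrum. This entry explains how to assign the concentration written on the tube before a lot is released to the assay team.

Assign the concentration from the substrate-saturated ferric enzyme at 393 nm. Like CYP11B1, CYP11B2 is only partly reduced by dithionite, so the supplied CO value can miss enzyme even when the trace looks clean.

1. Confirm purity, because other heme, including inactive heme, also absorbs here.
2. Dilute to about 1 µM and scan against matched buffer. Absolute spectra retain the ferric signal that difference spectra cancel.
3. Add 400 µM 11-deoxycorticosterone, then a little more to verify saturation. Require a peak near 392 nm without a low-spin shoulder, since the calculation assumes high-spin enzyme.
4. Label the lot with A393 × dilution / 0.096, in µM for a 1 cm path. Note that 96 mM⁻¹ cm⁻¹ is a general P450 coefficient.
5. Try a separate portion with 5 mM Cymal-5 replacing steroid, then dithionite and CO. This fully converts wild-type CYP11B1 but still needs testing on CYP11B2.
6. Accept that cross-check only if the absolute spectrum peaks near 448 nm without bands at 392 or 420 nm. Subtract the pre-CO scan and calculate (ΔA450 − ΔA490) × dilution / 0.091. Otherwise, record it as a minimum.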